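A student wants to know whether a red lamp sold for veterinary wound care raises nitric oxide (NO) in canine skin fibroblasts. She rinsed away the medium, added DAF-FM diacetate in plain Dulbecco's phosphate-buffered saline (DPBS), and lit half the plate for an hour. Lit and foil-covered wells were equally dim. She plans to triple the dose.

**1. Why is more light the wrong next step?**

Rinsing removed the cells' fuel, which can decide whether a response appears and which way it goes. As starting expectations, red light raises the signal about 15% with pyruvate, does nothing detectable without substrate, and lowers it about 20% with succinate an hour afterward. Dim, unresponsive wells fit missing fuel.

**2. What should she run instead?**

She should repeat the original dose at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM dye, beside wells lacking pyruvate. Each buffer needs covered shams on the same plate. Reading immediately and over several hours, she should report raw fluorescence and 100 × (exposed − sham)/sham for each buffer and time. Glucose cannot be assumed to substitute.

**3. What could she then conclude?**

A rise only with pyruvate would mean that her first result depended on the buffer. An NO scavenger and illuminated cell-free dye would check its specificity. The expectations come from one retinal cell line, wavelength and probe, so her own plate must decide for fibroblasts.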